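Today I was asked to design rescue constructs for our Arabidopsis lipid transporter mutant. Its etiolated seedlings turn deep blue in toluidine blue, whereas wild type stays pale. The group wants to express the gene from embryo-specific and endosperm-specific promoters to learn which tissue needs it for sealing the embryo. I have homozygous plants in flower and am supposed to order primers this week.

Before cloning, I need to know there is an embryonic defect to rescue, because seedlings can leak even when their embryos were sealed. I'll dissect uninjured mutant and wild-type embryos that fill the seed but haven't dried. Younger ones could mislead me, since wild type only starts excluding dye around mid torpedo. They get one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then five water rinses. If only the mutant stains, that becomes my rescue readout. If both stay pale across many embryos, I'll rethink the promoters around a later failure.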